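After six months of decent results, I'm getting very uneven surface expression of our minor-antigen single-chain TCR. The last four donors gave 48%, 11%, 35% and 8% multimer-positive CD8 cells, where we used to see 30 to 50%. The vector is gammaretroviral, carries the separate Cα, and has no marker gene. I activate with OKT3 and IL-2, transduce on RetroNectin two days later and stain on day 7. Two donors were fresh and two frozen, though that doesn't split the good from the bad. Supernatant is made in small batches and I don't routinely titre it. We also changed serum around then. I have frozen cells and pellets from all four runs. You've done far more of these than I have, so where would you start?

I'd start with the virus, since untitred small batches are the likeliest cause. Run vector copy qPCR on all four pellets, and stain the thawed cells together for multimer and, separately, your Vβ.

Low copies in the poor runs mean failed delivery. Titre leftover supernatant on Jurkats, then make one large, titred batch in single-use aliquots. If titres are fine, suspect activation, because gammaretrovirus needs dividing cells. Compare old and new serum on one donor, checking CD25 and blasting at transduction, and use CD3/CD28 beads if OKT3 is patchy.

Similar copies with weak staining point to expression, so check that Cα is intact. Also type the donors for the minor antigen and restricting HLA. If only the poor ones carry both, fratricide is likely, and you should choose antigen-negative donors.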